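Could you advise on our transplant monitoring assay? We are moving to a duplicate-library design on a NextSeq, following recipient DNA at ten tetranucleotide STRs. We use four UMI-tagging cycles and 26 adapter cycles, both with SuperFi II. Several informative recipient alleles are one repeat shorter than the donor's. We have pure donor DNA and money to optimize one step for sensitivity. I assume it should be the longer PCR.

Spend it on the tagging step. Donor stutter falls on those recipient alleles, and the barcoding enzyme can influence it more than the adapter enzyme, even in raw reads. Consensus cuts stutter roughly threefold but preserves the relative gap, because early slips can take over families. Specifications won't guide you, since SuperFi II can stutter twice as much as Phusion Hot Start II although both proofread and have binding domains.

1. Try 0.1 U Phusion Hot Start II in 10 µL with its buffer, 2.5 mM MgCl₂, 0.2 mM dNTPs, 0.5 M L-carnitine, 40–100 nM of each primer and 1 ng donor DNA. Run four cycles with six-minute annealing near 59 °C.
2. Tag the same DNA with SuperFi II, keeping the adapter PCR identical.
3. Check that enough reads are assigned to STRs.
4. Per locus, divide n−1, n+1 and other erroneous reads separately by all assigned reads. Repeat after consensus, requiring three reads per family.
5. Choose the enzyme and set thresholds from those values, remeasuring with each new lot.

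The twofold estimate rests on limited evidence, so your panel's gap may differ.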